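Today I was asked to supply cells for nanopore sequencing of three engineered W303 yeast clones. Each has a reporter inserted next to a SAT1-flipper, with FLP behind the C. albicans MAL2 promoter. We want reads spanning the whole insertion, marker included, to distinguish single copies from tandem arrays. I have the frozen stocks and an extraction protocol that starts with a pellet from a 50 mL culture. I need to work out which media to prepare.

Each long read comes from one DNA molecule in one cell, so the data will reflect whatever population I harvest. In S. cerevisiae, MAL2 is leaky even in glucose. A long drug-free culture could therefore accumulate cells that have excised the very segment we want to read.

My instinct is to add nourseothricin to the flask, but strains with this cassette grow poorly in selective liquid, and I could end up with hardly any pellet. They do grow on selective agar, so that is where I will raise the cells.

1. I will revive the stocks on YPD plates at 10 or 75 µg/mL nourseothricin, with the parent alongside. I want no parental growth and healthy transformants, and I won't presume that our natMX dose of 100 µg/mL gives that.
2. After two to three days at 28–30 °C, I will spread a colony of each onto fresh selective plates in patches about 2 cm square. Long-read extraction needs plenty of cells, so I will make many patches.
3. One to two days later, I will scrape them into water, pooling within each clone until I have the required pellet. A little goes into 15% glycerol at −80 °C.
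4. Before making libraries, I will test both junctions by PCR. Mixtures would pass, so I also need flanking primers to detect the short excised allele.
5. I will plate equal volumes of one dilution with and without drug. Retention is approximately the count with drug divided by the count without it.

If the extraction demands liquid-grown cells, I will use a brief outgrowth in plain YPD and label the sample as potentially mixed. Even plate-grown cells may give some excised reads.

I have no figure for the growth penalty, since the W303 observation is only qualitative. My patch timings are estimates too, so I will check the yield from one clone before booking the sequencer.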